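It is easy to conclude wrongly that a receptor occurs in pyramidal neurons because it overlaps with their usual stain, SMI-32. In macaque cortex, that antibody also marks some many-branched cells that are probably interneurons. If those cells really make the target protein, antibody controls would not reveal the mistake.

It is equally tempting to attribute all the RNA in an HLA-G bead preparation to the invasive placental cells that it targets. However, multinucleated pieces of the placental covering accompany them, through weak binding or possibly entrapment, and raise hormone readings. Either procedure can work reproducibly while gathering two populations under one name.

**Exercise**

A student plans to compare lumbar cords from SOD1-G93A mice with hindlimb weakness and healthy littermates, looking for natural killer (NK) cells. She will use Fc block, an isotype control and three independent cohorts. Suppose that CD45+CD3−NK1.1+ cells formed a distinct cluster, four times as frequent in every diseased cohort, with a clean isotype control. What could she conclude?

**Solution**

Her controls address whether the antibody binds properly, leaving open which cells it binds. NK1.1 corresponds to SMI-32 or HLA-G, and the cord's myeloid cells to the unintended neurons or fragments. If they gain the marker during illness, she will overestimate NK cells in every diseased cohort.

In this model, microglia and CD45-high F4/80+ cells can indeed be NK1.1-positive, and increased microglial Klrb1c, the encoding gene, argues against a staining artefact. Even retreating to "innate lymphoid cells" claims too much. She could write only that CD45+CD3−NK1.1+ cells were four times as frequent, with their lineage unresolved.

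Other laboratories' evidence is mixed, so she should test both explanations. Inspecting shape or size helps with neurons and fragments, but she needs further antibodies. She should exclude CX3CR1+ and F4/80+ myeloid cells, since high CD45 alone won't do, and see whether the increase persists among NKp46+CD49b+ cells. Measuring Klrb1c in sorted microglia would test the alternative directly.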